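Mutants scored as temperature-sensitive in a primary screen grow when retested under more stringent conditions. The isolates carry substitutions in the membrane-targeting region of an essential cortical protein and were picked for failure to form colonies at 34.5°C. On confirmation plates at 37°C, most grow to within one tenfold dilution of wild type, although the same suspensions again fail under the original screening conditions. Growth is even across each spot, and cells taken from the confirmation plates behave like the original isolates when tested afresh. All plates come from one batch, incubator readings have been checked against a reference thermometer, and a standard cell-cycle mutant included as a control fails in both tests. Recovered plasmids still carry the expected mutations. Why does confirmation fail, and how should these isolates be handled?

The likeliest explanation is that 37°C rescues these mutants, so it is not actually the more stringent condition. In budding yeast, heat raises plasma membrane PI(4,5)P2, which could restore cortical targeting of a weakened lipid-binding domain. Stronger heat stress responses, including chaperone induction and cell wall integrity signaling, could also compensate. The controls support a real, reversible phenotype, although the mechanism remains unproven.

Keep the isolates and confirm them at 34.5°C. Retransform the plasmids into a fresh strain to establish linkage, then spot from 25°C to 38°C to map the restrictive window. Remap it whenever the construct changes.

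Compare localization at 34.5°C and 37°C. Restored cortical signal favors rescued targeting, whereas growth without it suggests bypass. Also overexpress Mss4, the kinase that makes PI(4,5)P2, at 34.5°C beside an empty vector. Rescue supports lipid compensation without proving it.

Use 34.5°C in a water bath for shifts, avoiding overshoot, and choose alleles that fail at both temperatures if a conventional ts mutant is needed.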